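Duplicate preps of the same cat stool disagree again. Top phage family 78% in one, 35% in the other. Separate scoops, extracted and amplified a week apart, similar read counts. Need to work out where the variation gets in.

My best bet is the amplification, especially if it was MDA and the family that swings is Microviridae. Phi29 strongly favours small circular ssDNA genomes, by an amount that changes with input and reaction time. Random PCR can also swing when template is scarce. The fix is more input, minimal amplification and pooling three reactions.

Next comes enrichment and extraction, since a clogging filter or weaker nuclease digestion changes what survives. That calls for fixed stool mass, volumes and timings, and matched storage, as an extra thaw or a week in the fridge could matter. Third is the scoops themselves, which I can fix by homogenising before aliquoting.

The existing reads are the quickest check. I'll run both through the same pipeline, drop the top family and renormalise, since going from 35% to 78% takes about a 6.6-fold shift relative to everything else.

- If the remainder agrees, one group was selectively boosted, which fits amplification bias.
- If coverage is spiky and different contigs dominate, there was probably too little template.
- If bacterial or cat reads differ sharply, enrichment is the suspect.

To locate it properly, I'll take two scoops, homogenise each in SM buffer at about 10% w/v, extract each twice and amplify each extract twice. That makes eight libraries plus a blank, all processed together, at one or two million reads each. The level at which the pairs diverge is where the variation enters. I'll also reamplify both old extracts in duplicate alongside them. If those now agree, the original amplifications were responsible, and if they reproduce 78% and 35%, the difference arose upstream.

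If amplification stays erratic, I'll switch to a low-input library kit that accepts ssDNA, or report presence and absence only. It's worth saving a few microlitres of each unamplified extract, because qPCR for the dominant contig and a couple of others will show whether either percentage reflects what went in.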